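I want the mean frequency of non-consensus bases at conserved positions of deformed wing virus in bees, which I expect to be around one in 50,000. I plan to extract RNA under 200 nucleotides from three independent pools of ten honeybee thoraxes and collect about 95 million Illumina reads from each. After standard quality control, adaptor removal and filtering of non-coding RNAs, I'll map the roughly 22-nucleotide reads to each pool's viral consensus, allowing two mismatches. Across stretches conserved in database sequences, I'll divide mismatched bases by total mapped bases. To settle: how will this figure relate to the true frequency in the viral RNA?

Each Illumina read comes from an RNA molecule that has been reverse transcribed, amplified and then read by fluorescence, and every step introduces mistakes. After ordinary quality filtering, roughly one base in 1,000 to one in a few thousand is still wrong. Mapping with two mismatches allowed retains nearly all these errors and counts them exactly as it counts real variants.

Could that background matter here? It would need to be well below one in 50,000 to be negligible, and it is roughly 10 to 50 times higher. In a million mapped bases, I would expect about 20 true differences among several hundred to a thousand artefacts. Collecting 95 million reads only measures this mixture more precisely, and the three pools will agree because they share the same error processes. Untemplated additions at small RNA ends will push the count higher still.

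My figure will therefore greatly overestimate the true frequency and mostly describe the method. At best it is a loose upper bound.

A synthetic RNA spike-in would show the approximate background, but it has errors of its own, and subtraction could not reliably recover such a small signal. To measure one in 50,000, I need a method that reads independent copies of each original RNA, such as circular RNA consensus sequencing on fragmented long viral RNA. Ordinary molecular barcodes would remove most sequencing and PCR errors but leave those from reverse transcription.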